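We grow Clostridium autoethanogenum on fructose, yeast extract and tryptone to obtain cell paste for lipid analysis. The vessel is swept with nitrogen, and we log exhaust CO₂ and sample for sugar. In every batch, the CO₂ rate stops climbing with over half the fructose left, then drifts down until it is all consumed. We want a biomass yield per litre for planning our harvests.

The telling detail is that the rate stops climbing while fructose is plentiful. Cells that have exhausted a trace metal behave this way, fermenting the remainder with little growth. Averaging your harvests could therefore just measure the ingredients' metal content. The related C. ljungdahlii loses over a third of its potential biomass in standard yeast extract, tryptone and fructose medium for lack of iron. Your organism needs its own check.

Add candidate nutrients singly to cultures sharing an inoculum, starting with 20 µM iron(II). Investigate acidity and product inhibition if none helps.

If iron works, the dose follows from a balance. Biomass formed before the stall is proportional to available iron, and CO₂ released is proportional to that biomass. Available iron is background plus supplement, so cumulative CO₂ at the stall equals a + b × supplement, where a/b is the background.

Fit that line using 0, 5, 10 and 20 µM additions, counting only cultures that stall. Growth lasts through all the sugar when the supplement reaches (expected total CO₂ − a)/b. Verify this, then measure your yield.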